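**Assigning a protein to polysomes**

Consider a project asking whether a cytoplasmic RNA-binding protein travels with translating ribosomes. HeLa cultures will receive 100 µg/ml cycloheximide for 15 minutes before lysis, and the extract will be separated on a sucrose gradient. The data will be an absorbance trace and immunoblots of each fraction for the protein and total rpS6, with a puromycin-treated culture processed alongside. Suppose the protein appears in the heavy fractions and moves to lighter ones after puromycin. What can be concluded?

This result can be read in the usual way, as evidence of association with polysomes.

Elongation inhibitors do call for care in proximity ligation assays. For one RNA-binding protein in HeLa cells, emetine or an hour of cycloheximide at 200 µg/ml reduces the signal with phospho-rpS6, so a real association could be missed. It is not established whether the protein leaves the ribosome or an antibody target becomes less abundant or accessible.

Here, however, the measurement is sedimentation, the pretreatment is brief, and the protein is present in the heavy fractions. Its association has visibly survived the drug. Neither explanation for lost ligation dots would change that reading, so the standard procedure applies.

1. Treat the cultures as planned, chill them, and lyse them in cold, RNase-free polysome buffer containing magnesium. Leave cycloheximide out of the puromycin treatment, since stalling can interfere with disassembly.
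2. Clear the lysates and load equal amounts onto matching gradients.
3. Centrifuge the gradients together, then collect fractions while recording absorbance.
4. Use the trace and the total rpS6 blot to locate the subunits, monosomes and polysomes.
5. Blot an equal share of every fraction for the protein, keeping detection within the linear range.
6. Divide the protein's summed signal in the polysome fractions by its summed signal across the gradient. Do this separately for each culture.
7. Confirm from the trace that puromycin reduced the polysomes, and repeat with independent cultures.

The puromycin shift matters because an unrelated large particle could also sediment deep in the gradient. A protein that moves when translating ribosomes are dismantled is behaving as a polysome partner, although this does not show whether it binds the ribosome itself or the message.

Keep the planned pretreatment and report the protein as polysome-associated.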